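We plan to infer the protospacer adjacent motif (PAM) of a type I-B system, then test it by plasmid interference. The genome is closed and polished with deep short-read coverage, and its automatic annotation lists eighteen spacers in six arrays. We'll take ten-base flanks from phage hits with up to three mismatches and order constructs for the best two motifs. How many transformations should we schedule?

Sequencing errors are the usual concern, but your polished assembly makes them unlikely. I'm less sure of the spacer boundaries, which software has inferred from few examples. A dividing line estimated that way can be wrong by the same amount everywhere, shifting everything measured from it.

Your arrays average four repeats, and degenerate outer copies probably make finders call such repeats too short. The leftover bases join every spacer and push real targets over your mismatch limit. At the 5′ end, they also bury the PAM inside the supposed match. You could end up replicating a test of two irrelevant motifs.

Three independent transformations per construct is a reasonable start, but order nothing until you've checked the spacers for leftover repeat. Orient the arrays and, within each repeat family, line up distinct spacers by each end in turn. If several consecutive terminal columns are nearly invariant, move that block back to the repeat, cutting where the conservation stops. Search with the corrected spacers, and choose constructs from a motif that several of them support.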